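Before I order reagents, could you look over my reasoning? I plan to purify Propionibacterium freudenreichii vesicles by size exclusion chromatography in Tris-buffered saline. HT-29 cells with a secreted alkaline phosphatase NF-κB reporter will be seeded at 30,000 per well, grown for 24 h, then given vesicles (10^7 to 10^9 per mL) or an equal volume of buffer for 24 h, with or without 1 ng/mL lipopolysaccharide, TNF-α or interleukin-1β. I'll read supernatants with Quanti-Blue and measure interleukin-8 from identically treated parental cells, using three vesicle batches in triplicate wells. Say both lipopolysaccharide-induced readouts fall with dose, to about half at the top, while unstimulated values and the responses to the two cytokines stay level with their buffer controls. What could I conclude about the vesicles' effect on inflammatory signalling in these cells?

Let's draw three inputs, lipopolysaccharide, TNF-α and interleukin-1β, converging on NF-κB, with phosphatase and interleukin-8 as outputs. Only one input loses its effect, so any alternative explanation has to reproduce that selectivity.

Could the vesicles be killing cells, blocking secretion or interfering with the assays? To halve the lipopolysaccharide readouts that way, they should also lower the cytokine-induced readouts substantially, and they don't. We also have two different detection methods agreeing in reporter and parental cells, with buffer matched. We can set that explanation aside.

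Could the cytokine responses be saturated, hiding a general inhibition? They may well be stronger than the lipopolysaccharide response, since HT-29 cells respond fairly weakly to it. But 1 ng/mL is a moderate cytokine dose, and both cytokines would have to conceal inhibition in both readouts. That is the less likely reading, provided the assays are within range.

Now we ask where the selective effect occurs. Interleukin-1β shares much of the MyD88 pathway with TLR4, so its intact response points towards lipopolysaccharide delivery, the receptor complex or a TLR4-specific adaptor. Binding in the medium is one possibility. At a rough 10 kDa, 1 ng/mL is about 6 × 10^10 molecules per mL, or sixty per vesicle at the top dose, which is a feasible load. That would still be a real reduction in the response, but it limits what we can say about mechanism.

We could conclude that the vesicle preparations selectively and dose-dependently reduce lipopolysaccharide-induced NF-κB activity and interleukin-8 release in HT-29 cells, by about half at 10^9 per mL, without activating either themselves or measurably affecting the cytokine responses. The plan supports that claim, so we can order the reagents. To go further and claim an action on the cells themselves, we would pretreat, wash out the vesicles and then add lipopolysaccharide.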